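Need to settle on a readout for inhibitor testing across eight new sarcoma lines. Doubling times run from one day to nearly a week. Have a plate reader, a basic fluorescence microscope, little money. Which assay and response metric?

I'd count Hoechst-stained nuclei and report growth rate inhibition (GR) values. Counting is cheap and avoids drug effects on metabolism, while GR corrects for division rate, which would otherwise make your slow lines look resistant by IC50.

Seed 96-well plates so controls stay below about 80% confluence, usually 1,000 to 5,000 cells per well. Fix a spare plate at dosing for your starting count. Use nine threefold dilutions in triplicate with matched DMSO, and treat for about two doublings, or three days for the fastest lines. Give the slowest seven to ten days, refreshing drug every three. Fix, stain with 1 µg/mL Hoechst, photograph the same positions in each well and count in Fiji or CellProfiler.

GR is 2^(treated doublings/control doublings) minus 1, so 1 means no effect, zero means stasis and negative values mean net loss. Compare lines by area over the GR curve across three independent runs, with GR50 and GRmax alongside. Extend any assay where controls haven't roughly doubled, because GR gets noisy.

If manual imaging is too slow, sulforhodamine B on the plate reader costs very little and works with the same calculation, although enlarged, arrested cells inflate the signal. Either way, fill the outer wells with PBS to limit evaporation.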